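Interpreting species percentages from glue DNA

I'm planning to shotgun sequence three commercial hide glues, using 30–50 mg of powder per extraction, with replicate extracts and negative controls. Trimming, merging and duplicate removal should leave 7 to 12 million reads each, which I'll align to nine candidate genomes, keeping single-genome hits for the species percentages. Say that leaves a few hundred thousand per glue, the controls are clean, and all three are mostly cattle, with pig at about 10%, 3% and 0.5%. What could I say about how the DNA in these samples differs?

The number that sets your precision is the assigned read count, so it is worth checking whether the rarest component runs short. Taking 300,000 reads per glue, your pig fractions correspond to about 30,000, 9,000 and 1,500 reads. Their sampling standard errors are roughly 0.05, 0.03 and 0.013 percentage points, against gaps of 7 and 2.5 points. Even the smaller gap is more than 70 times its standard error. You would need to be down to a few hundred assigned molecules for chance to compete, and duplicate removal means that your counts largely represent separate molecules. Random sampling cannot explain this pattern.

Misassignment deserves a look too, because only a few percent of your reads survive, and short, damaged cattle fragments can occasionally match pig best. Keeping single-genome hits removes most of that ambiguity. With the same pipeline and a mostly cattle background, any remaining error should be broadly similar across the glues, and the lowest sample suggests a floor of no more than about 0.5%. That could matter for claiming trace pig in that glue, but it is far too small to generate 3% or 10%. Hits to implausible species among your nine genomes will give you a rough sense of that background.

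You could say that all three contain predominantly cattle DNA among the assigned reads, and that they differ clearly in their pig share: the first has about three times as much as the second and twenty times as much as the third. Report the replicate extracts alongside those figures, with the 0.5% described as a trace signal. These are proportions of recoverable, assignable DNA, which need not equal the proportions of hide by weight, but the difference in DNA composition stands.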